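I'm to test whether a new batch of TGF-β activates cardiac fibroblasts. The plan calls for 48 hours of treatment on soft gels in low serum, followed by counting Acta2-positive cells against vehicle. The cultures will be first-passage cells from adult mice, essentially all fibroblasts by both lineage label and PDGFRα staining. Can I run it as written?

One stain will decide what I count. That goes wrong when a sample contains other populations that share the marker and get counted under the target's name. A supposedly neuronal promoter in worms, rab-3, can switch on in the ageing gut, so neurons may get credit for intestinal effects.

The cardiac version occurs in resected zebrafish. There, metalloproteinase inhibition brings extra Acta2-positive cells that lack a fibroblast reporter, while normal fibroblast activation raises postnb and fn1a/b without detectably raising acta2. Even "myofibroblast-like" would overstate such a count.

But mistaken identity needs a second population, and my wells will hold independently identified fibroblasts. They are also adult mammalian cells, in which Acta2 induction is an established sign of activation. I'll run the 48-hour treatment as written and compare the Acta2-positive fraction with vehicle.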